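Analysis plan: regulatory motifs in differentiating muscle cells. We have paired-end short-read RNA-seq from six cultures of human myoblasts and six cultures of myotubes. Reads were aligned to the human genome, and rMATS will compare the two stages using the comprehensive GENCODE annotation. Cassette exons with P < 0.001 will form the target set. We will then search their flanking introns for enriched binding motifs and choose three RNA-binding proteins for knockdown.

Comprehensive GENCODE includes isoforms these cells never make. Because rMATS builds events from annotation, those isoforms can add significant calls, both real and nonexistent, and P < 0.001 will not exclude every false one. Before searching for motifs, we will rerun the same alignments with only isoforms supported at either stage, match events by coordinates, and flag comprehensive-only calls. Every target, flagged or not, must show split reads across the skipping junction and each inclusion junction, pooling stages. Flagged exons that pass will stay. This screen is unvalidated, so RT-PCR will confirm key exons before knockdowns.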